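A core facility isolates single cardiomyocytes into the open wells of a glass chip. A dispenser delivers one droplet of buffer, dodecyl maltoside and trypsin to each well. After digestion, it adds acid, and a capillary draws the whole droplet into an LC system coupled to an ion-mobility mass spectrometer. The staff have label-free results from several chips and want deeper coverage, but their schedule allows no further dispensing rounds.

**1. Which change to the droplet should they try first, and why?**

They should include fresh dithiothreitol (DTT), starting at 1 mM. On a chip, as in a plate, unreduced cysteine peptides largely escape identification, and longer acquisition will not undo their disulfides. DTT travels with the enzymes, so it costs no dispensing round. As smaller refinements, Lys-C alongside trypsin lowers missed cleavages, and 0.01% detergent can suffice.

**2. Without alkylation, what keeps those peptides identifiable?**

Prompt acidification to about pH 2 suppresses reoxidation, provided the droplets stay acidic and cold until injection. The cysteines carry no added group, so the staff must remove fixed carbamidomethylation from their search.

**3. How can they tell whether it helps?**

Results elsewhere are mixed, so they should test 0, 0.5, 1 and 2 mM DTT on size-matched cells on one chip. They should randomize injections and search without match-between-runs or multi-cell references, which can mask differences. The right dose is the lowest at which cysteine precursors plateau without harming total identifications or cleavage.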